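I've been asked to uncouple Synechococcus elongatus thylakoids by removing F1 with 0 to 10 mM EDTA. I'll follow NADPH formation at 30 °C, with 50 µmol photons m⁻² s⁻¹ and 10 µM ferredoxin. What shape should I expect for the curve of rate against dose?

I'm counting on everything else at the surface surviving an extraction. Such treatments rarely stop at their target, because other weak contacts break too. The detergent that lets antibodies into fixed leaf cells can wash out an actin-organising complex, probably because fixation anchors it poorly.

Here the exposed pieces are the phycobilisome antennae. With light limiting, their loss would flatten my curve and make me underrate uncoupling.

In Synechocystis, EDTA takes both F1 and antennae, so the gain stops near 35%, whereas restoring antennae roughly doubles the rate. I can only suspect that here. I'll assay each dose, including zero, with and without purified phycobilisomes, allowing 20 dark minutes for binding before pelleting. I'll add more until rates stop rising, then choose an EDTA dose that approaches reconstituted, unstripped membranes uncoupled with 5 µM FCCP.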